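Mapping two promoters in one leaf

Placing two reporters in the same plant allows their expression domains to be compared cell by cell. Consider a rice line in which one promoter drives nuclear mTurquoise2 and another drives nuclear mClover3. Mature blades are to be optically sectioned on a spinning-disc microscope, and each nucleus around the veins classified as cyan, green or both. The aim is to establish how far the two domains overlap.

Proteins sharing a nucleus need not survive ClearSee clearing equally. A 1.5-hour fixation preserves mTurquoise2, like mKOκ and tdTomato, yet may lose mClover3, making double-positive nuclei appear purely cyan. Prepare the blade for the more demanding protein: scrape its adaxial surface, then fix in 4% formaldehyde for three hours under vacuum, releasing and reapplying it regularly. Lines containing mNeonGreen call for live imaging, as scraping and overnight fixation both fail to retain enough signal. Because support for these timings is only qualitative, check each channel against live tissue before scoring overlap.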